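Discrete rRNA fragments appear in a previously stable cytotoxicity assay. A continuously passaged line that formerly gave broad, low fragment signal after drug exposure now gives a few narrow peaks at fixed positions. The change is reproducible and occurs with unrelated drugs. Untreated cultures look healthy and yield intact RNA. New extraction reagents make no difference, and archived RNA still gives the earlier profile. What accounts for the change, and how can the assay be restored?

The culture has most likely changed during passage, and the first suspect is unnoticed mycoplasma infection. Broad, diffuse fragments are the usual response of clean cells to cytotoxic drugs, and infection can replace them with a few sharp bands. The archived RNA and fresh reagents largely clear the instrument and extraction. Infected cultures can look healthy and yield intact RNA, and replicates agree because they share the infection. How the bands arise is unsettled: infection may change how host rRNA is cut, or bacterial 16S and 23S rRNA may become prominent as host cells die.

The next possibility is drift or overgrowth by another line. Cells that enter apoptosis more readily can give discrete 28S fragments with unrelated drugs because the cleavage sites depend on the death pathway and ribosome structure. Less likely is a primed OAS/RNase L pathway, for example from persistent viral infection.

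Quarantine the culture and run a mycoplasma PCR on medium from dense cells grown without antibiotics for at least three days. Send cells for STR profiling if they are human. Meanwhile, overlay the traces. Peaks near 1,500 and 2,900 nucleotides suggest bacterial rRNA, though other sizes do not exclude infection, and mycoplasma 16S RT-qPCR on archived and recent RNA can show whether infection coincided with the change. Then compare early and current passages using one reference drug at 24, 48 and 72 hours, matching density and serum lot and collecting floating cells too.

If the culture is clean and authentic, suppression of the peaks by 20 µM Q-VD-OPh points to apoptosis. Persistent peaks with raised interferon-stimulated genes would justify RNase L knockdown. If clean early cells also give peaks, check recent serum and medium changes.

For infection or drift, restart from a tested early vial with fresh media and drug dilutions, and confirm that the broad profile returns. If mycoplasma is found, clean the hood and incubator and test neighbouring lines. Without clean stock, buy the line again, reserving antibiotic treatment and retesting for irreplaceable cells. Thereafter, test monthly, replace cultures every 10 to 15 passages, and repeat key experiments performed since the change, as the amount of degradation may have shifted too.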